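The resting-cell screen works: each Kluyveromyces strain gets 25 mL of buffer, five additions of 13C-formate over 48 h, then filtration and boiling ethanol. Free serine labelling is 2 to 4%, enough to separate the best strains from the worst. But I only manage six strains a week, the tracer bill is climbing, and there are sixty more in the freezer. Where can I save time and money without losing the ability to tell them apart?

Shrink the assay to 2 mL in 24-well deep-well plates, keeping cell density and formate concentration the same. That cuts tracer per incubation about twelvefold, and sixty strains in duplicate fit on six plates with your best strain, worst strain and an unlabelled control on each. Use breathable seals and shake at about 250 to 300 rpm.

Try stopping at about 24 h, which saves a day and the later feeds, and may improve the signal. In resting yeast on formate alone, free serine labelling can peak and then fall despite refeeding, probably because the cells starve and unlabelled biomass carbon dilutes the pool. The timing needs checking in Kluyveromyces.

Replace filtration with a short, cold spin, then add hot 75% ethanol and finish extracting in capped tubes. To recover signal, derivatise in 30 to 50 µL and use selected ion monitoring, if you're on GC-MS.

First run a pilot with known high, middle and low strains in triplicate. Harvest at 24 and 48 h on your current feeding schedule, and compare with just two additions and a 24 h harvest. Measure residual formate at each feed, and harvest sooner if consumption drops sharply. Take the easiest version that preserves the ranking, ideally with scatter below 0.3 percentage points. Check the final pH, since consuming sodium formate raises it, and keep the interval from last feed to harvest fixed, because free serine can lose label quickly. Don't dilute the tracer, as 2 to 4% leaves little room.

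If serine peaks are too small, pool two wells. If the ranking shifts even on your original schedule, suspect aeration and try 5 mL in vented 50 mL tubes. Two plates a week should clear the freezer in three weeks, leaving only the top six to confirm at 25 mL.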